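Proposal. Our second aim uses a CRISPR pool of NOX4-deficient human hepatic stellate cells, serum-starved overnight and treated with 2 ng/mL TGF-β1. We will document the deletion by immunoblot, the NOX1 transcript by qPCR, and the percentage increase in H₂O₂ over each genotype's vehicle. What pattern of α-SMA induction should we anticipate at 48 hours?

Review. The final readout cannot reveal which pathway produced it. When two pathways feed one result, cutting either may change little. Microbiologists meet this when mutants lacking a receptor for the iron protein transferrin grow on it anyway, probably by importing released iron through a different transporter.

With NOX1 available as the alternative, α-SMA may be induced normally. Your validation could look perfect, and you would mistakenly dismiss oxidase signalling.

Specifically, these knockouts can show no percentage increase while resting H₂O₂ is already elevated. NOX1 maintains it without any gain in expression. Its shared subunit p22phox does rise, although that isn't proven to drive the activity. Since groups disagree about this compensation, budget for testing it. Plot H₂O₂ per milligram of protein per hour for both genotypes and treatments on one axis. Add p22phox, NOXO1, NOXA1 and RAC1 to the blots. Finally, knock down NOX1 transiently in the pool, and claim compensation only if both peroxide and α-SMA induction decline.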